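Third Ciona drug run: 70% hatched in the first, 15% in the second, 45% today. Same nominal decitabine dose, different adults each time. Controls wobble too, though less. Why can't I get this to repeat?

Since the controls wobble too, my best bet is variable egg quality, amplified by a dose on the steep part of the toxicity curve. I'd tackle things in this order.

1. Weak batches tolerate drug poorly. Hold adults under constant light for two or three days to accumulate eggs, use sperm from two or three other animals, and keep each female's eggs separate. Require 90% normal cleavage and 80% control hatching.

2. The active dose may vary, because decitabine decays in water. Freeze single-use DMSO aliquots at −80 °C and dilute just before dosing.

3. Timing and conditions may drift. Dose at a fixed time before first cleavage, hold at 18 °C and match embryo density. Score again two hours after controls hatch to catch simple delays.

To separate these, run three females side by side with one fresh drug series: vehicle and 0.1, 0.3, 1 and 3 times your dose, in duplicate dishes of about 100 embryos. Express hatching relative to each female's control. Diverging curves implicate the animals, while matching curves point to stock or handling between days.

If females still differ, use five or six crosses as blocks in the analysis. Freeze siblings for methylation too, since failed hatching may only reflect toxicity. Cytidine analogs harm some invertebrate embryos while barely demethylating them. If tolerated doses leave methylation unchanged, pilot the non-nucleoside inhibitor GSK-3484862 (around 5 µM) alongside zebularine (10 to 100 µM) and measure again, as neither is sure to work in Ciona.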